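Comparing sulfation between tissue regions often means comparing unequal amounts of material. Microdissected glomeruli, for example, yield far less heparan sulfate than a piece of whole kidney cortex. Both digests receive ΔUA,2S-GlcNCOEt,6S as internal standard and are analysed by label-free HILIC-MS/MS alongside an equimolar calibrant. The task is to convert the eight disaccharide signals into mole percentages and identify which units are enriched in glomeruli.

Direct normalisation can create an enrichment. The internal standard may contribute signal to its nearest relative, ΔUA,2S-GlcNAc,6S, and a fixed contribution takes a larger share of a smaller sample. Every other percentage then falls. This background can make that unit harder to measure than even the labile trisulfated one, although its size must be established locally.

First run solvent and several vials of internal standard alone, ahead of the calibrant. Inspect every analyte channel, and see whether any peak grows with a larger spike. Then express each summed fragment area as a ratio, R, to the internal standard area and calculate:

amount = calibrant amount × (R_sample − R_blank)/(R_calibrant − R_blank).

Here the blank contains internal standard at the same final concentration as samples and calibrant. Keep the calibrant well above background, and mark signals indistinguishable from the blank as not detected. Only then calculate percentages, treating them as semi-quantitative.

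Finally, dilute cortex digest to the glomerular level while holding the spike constant. If dilution reproduces the enrichment, it cannot be credited to anatomy.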